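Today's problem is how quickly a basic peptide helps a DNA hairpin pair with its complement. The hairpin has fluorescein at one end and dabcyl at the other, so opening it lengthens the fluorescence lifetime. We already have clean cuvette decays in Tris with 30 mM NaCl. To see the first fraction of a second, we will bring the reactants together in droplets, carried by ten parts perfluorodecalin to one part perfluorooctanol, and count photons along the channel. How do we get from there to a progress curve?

The decision that matters most is the buffer. You would naturally keep the one you have, but in these droplets low salt can distort a hairpin's decay, even if salt makes no difference in a cuvette. The interface seems responsible, though the mechanism is unsettled. You might predict that salt would worsen adsorption by screening repulsion, yet raising it removes the distortion.

So begin with 1 µM hairpin in 25 mM Tris, pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. Feed that buffer into every aqueous inlet, or mixing will dilute the salt. You should not need aqueous detergent.

Second, record hairpin and annealed product in both droplets and cuvette, with and without peptide. Dilute peptide and DNA before combining them so they do not aggregate.

Third, compare the individual components. As rough guides, allow 0.03 in amplitude fractions, 10–20% in hairpin lifetimes and 3% in the duplex lifetime. Aim for a shared fit with reduced chi-squared below 1.1.

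Fourth, if they disagree, increase salt in both formats. Our starting value rests on a single hairpin, dye pair and oil, so agreement has the final say. If salt fails, or must stay low, try a better-passivating surfactant and revalidate. Confirm that the peptide still binds.

Fifth, check that equilibrated samples look identical at several channel positions, since drift would imitate kinetics.

Sixth, mix the reactants and calculate time as distance over measured droplet speed. Fit F = (1−α)F_start + αF_product, convolved with the instrument response, fixing both references with amplitudes summing to one. The product fraction α against time is your progress curve, provided the starting conformers interconvert much faster than they react.

Finally, if systematic residuals come and go, fit F = (1−α−β)F_start + β exp(−t/τ) + αF_product, where β is the intermediate fraction and τ is shared across curves. Cross-check with longer stopped-flow traces, because a bright intermediate can pass for product.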